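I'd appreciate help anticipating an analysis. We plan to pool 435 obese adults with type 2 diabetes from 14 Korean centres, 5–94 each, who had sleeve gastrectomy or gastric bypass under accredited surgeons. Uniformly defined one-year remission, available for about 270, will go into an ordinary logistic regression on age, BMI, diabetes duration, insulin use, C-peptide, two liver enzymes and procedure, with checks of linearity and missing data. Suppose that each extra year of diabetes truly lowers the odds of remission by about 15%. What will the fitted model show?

The duration coefficient responds to differences in remission between patients with longer and shorter recorded diabetes who are otherwise alike on the included variables. A 15% fall per year corresponds to a log-odds slope of about −0.16. Assuming that half to three quarters remit, the smaller outcome group contains roughly 70–135 patients, adequate for eight predictors. With a duration standard deviation of around five years and some correlation among predictors, the standard error would be roughly 0.03–0.04.

Centre differences could imitate this signal if hospitals with poorer results also treated longer-standing disease. To produce the whole slope, however, those differences would have to be large and closely aligned with duration. Most variation in duration should lie within centres, remission is uniformly defined, and procedure is included. Ignoring clustering is therefore likely to affect the interval only modestly, which a random centre intercept can check. If duration had no effect, the odds ratio would usually fall between about 0.93 and 1.07.

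Insulin use and C-peptide could hide part of the signal, because they reflect the beta-cell loss through which duration acts. If 15% is the total effect, the adjusted estimate will be somewhat closer to one. They are imperfect measures of that loss, so are unlikely to absorb it all.

Missing outcomes for 38% of patients cost precision, but serious bias would require follow-up to depend on remission differently at different durations. Dropout related only to modelled variables, or to remission alone, largely preserves the slope.

The model should therefore recover the effect, with an adjusted odds ratio near 0.85 per year and a 95% interval of roughly 0.79–0.91, very probably statistically significant. That amounts to a little more than a halving of the odds, though not of the probability, of remission for every five additional years of diabetes.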